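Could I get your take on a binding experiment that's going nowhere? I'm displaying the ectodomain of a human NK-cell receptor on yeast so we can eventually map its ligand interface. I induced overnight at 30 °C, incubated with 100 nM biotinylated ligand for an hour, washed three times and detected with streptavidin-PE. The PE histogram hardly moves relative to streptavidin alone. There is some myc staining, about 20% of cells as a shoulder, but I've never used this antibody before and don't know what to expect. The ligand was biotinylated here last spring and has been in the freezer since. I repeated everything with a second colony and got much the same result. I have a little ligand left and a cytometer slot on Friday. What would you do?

My best bet is that the ligand washes off, since many NK receptors bind with micromolar affinity. That myc shoulder suggests poor display too.

For Friday, induce at 20 °C for 24 to 48 hours. Preassemble ligand with streptavidin-PE at 4:1, stain in 25 µL at about 50 to 100 nM tetramer for an hour on ice, wash once cold and read promptly, gating on myc-positive cells.

Include uninduced yeast and a known good myc-tagged displayer, which separates weak antibody from weak display. Check biotinylation by streptavidin gel shift and, if possible, activity on receptor-positive cells.

If display stays poor, revisit the boundaries, fusion orientation and need for dimerization. A native signal peptide or hydrophobic membrane-proximal stretch outside the fold can lower display and binding in some receptors, so if you have either, compare a trimmed version that keeps the structural cysteines. If display and ligand are good but binding is absent, try ligand-coated magnetic beads, then mammalian display.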